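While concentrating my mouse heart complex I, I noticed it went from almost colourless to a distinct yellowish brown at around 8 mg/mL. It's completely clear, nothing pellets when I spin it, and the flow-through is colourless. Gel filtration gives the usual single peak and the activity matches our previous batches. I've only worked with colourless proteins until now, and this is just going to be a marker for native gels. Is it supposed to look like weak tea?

Yes, weak tea is just how it should look. Complex I contains an FMN and eight iron-sulfur clusters, which together absorb broadly in the blue and make it yellowish brown. At 8 mg/mL you have about 8 µM enzyme and over 200 µM iron, enough to see easily, whereas dilute column fractions look almost colourless. The colourless flow-through fits with the cofactors staying bound, and with a clear solution, the usual peak and normal activity, there is nothing more to check.

For use as a marker, add glycerol to about 10% if it isn't there already, snap-freeze small single-use aliquots and store them at -80 °C, since repeated thawing can produce extra bands. About 2 to 5 µg per lane should give a good Coomassie band at roughly 1 MDa on a blue native gel. Make the dilution in buffer containing your usual detergent so that the complex stays soluble.

If you'd like to pick the band out quickly, soak the lane in 20 mM Tris, pH 7.4, with about 0.1 mg/mL NADH and 1 mg/mL nitroblue tetrazolium. It should turn purple within 10 to 30 minutes at room temperature.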